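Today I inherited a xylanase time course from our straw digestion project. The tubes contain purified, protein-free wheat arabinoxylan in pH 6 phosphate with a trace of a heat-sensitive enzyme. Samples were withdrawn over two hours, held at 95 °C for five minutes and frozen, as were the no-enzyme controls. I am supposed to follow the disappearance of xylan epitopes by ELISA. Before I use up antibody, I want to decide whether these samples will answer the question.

Liquid from un-pretreated plant tissue can lose much of its arabinogalactan and rhamnogalacturonan-I signal when heated, probably because those glycans are attached to proteins that precipitate. If I were profiling the liquid from raw straw, I would want samples that had been chilled, clarified and frozen without heating.

My substrate, however, is purified arabinoxylan with no protein attached, and I am reading only xylan epitopes. There is no tissue to shed protein-linked glycans. The heat stop was appropriate, and it fixed each time point by keeping the enzyme from working while the plates dry.

I will use the samples as they are. I will thaw and mix them, coat replicate wells at a common dilution, and include an enzyme-only blank. After subtracting background, I will plot each signal relative to its no-enzyme control. A decline is what digestion should produce, since short oligosaccharides do not stick to the wells. A reducing-sugar assay on the leftover liquid will tell me whether hydrolysis accompanies any decline.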